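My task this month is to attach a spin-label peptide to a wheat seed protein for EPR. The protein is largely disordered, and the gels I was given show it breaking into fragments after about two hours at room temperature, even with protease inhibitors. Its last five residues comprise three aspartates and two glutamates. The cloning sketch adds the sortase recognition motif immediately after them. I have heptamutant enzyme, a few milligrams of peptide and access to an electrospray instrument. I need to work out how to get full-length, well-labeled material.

I must put a spacer between that acidic end and the motif, and for this protein it should be ten residues of glycine and serine. Looking at the five residues before the motif is what settles it. The sketch assumes that a disordered protein needs no linker, but a run of aspartates and glutamates in that position can make ligation drag on for hours without finishing.

A lone glycine would be my choice for a sturdier protein, because it keeps the sequence closer to native. It would need something like four hours, however, and my sample starts falling apart in two. The longer spacer should bring the reaction into the half-hour range. Simply keeping the original design cold and the incubation brief would probably leave much of it unlabeled. The standard glycine on the far side of the motif stays in.

Once I have protein, I will try a small volume at room temperature with 50 µM substrate, 10 µM enzyme and 50 mM NaCl at pH 6.8. I will withdraw samples every 30 minutes out to four hours, which will show both the ligation and the onset of breakdown.

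That pilot has to contain the real spin-label peptide at the concentration I can afford at scale. The half-hour expectation applies to 10 mM triglycine, and my lower excess could cost both speed and yield. Little is known about how well the timing carries between proteins, or how many acidic residues it takes to cause trouble.

For each deconvoluted spectrum, I will divide the product area by the total for product, starting protein and hydrolyzed protein. A +41 Da acetonitrile satellite counts with its parent. I will watch fragments separately, and purify as soon as product plateaus.

Last, I will compare the conjugate with native protein by circular dichroism and a functional assay, since I cannot assume that the added residues are harmless.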